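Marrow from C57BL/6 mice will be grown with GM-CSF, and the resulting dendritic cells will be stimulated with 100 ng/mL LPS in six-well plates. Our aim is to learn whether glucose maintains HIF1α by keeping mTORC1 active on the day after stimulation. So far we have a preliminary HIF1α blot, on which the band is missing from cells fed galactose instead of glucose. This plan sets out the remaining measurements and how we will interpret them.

**Deciding contrast.** The conclusion about mTORC1 will rest on lowering glucose with no substitute sugar. Extending the preliminary design would miss the response. Galactose-fed cells cease producing nitric oxide, their respiration recovers, and AMPK never switches on to restrain mTORC1. They lose HIF1α regardless, because it also needs glucose by another, unresolved route.

**Treatments.** Every well will spend its first 8 hours of stimulation in normal medium, so that glycolysis can support early activation. After washing, wells will receive 10, 4, 2, 0.5 or 0 mM glucose in medium with dialysed serum. Three supporting conditions will be 10 mM galactose, 10 mM of each sugar, and full glucose plus 20 nM rapamycin. Harvest will follow about 20 hours later.

**Readouts.** Each lysate will be probed for pACC, pS6K, pS6 and HIF1α, with rapamycin defining inactive mTORC1. Phd3 mRNA will report HIF1α activity, as the Hif1a transcript is a poor guide to the protein.

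**Quality checks.** Deprived cells must remain viable, and the mixed-sugar condition should match glucose alone. Galactose should reduce glycolysis, taken as the basal acidification rate minus the rate after 2-deoxyglucose. It should also increase ATP-linked respiration, taken as basal oxygen consumption minus that remaining after oligomycin.

**Interpretation.** Higher pACC with much weaker pS6K and pS6 in low glucose will show that mTORC1 responds to glucose shortage. If those three signals hold steady in galactose while HIF1α vanishes, mTORC1 activity alone is insufficient to maintain HIF1α. We expect 2 mM glucose to prevent HIF1α accumulation, but will locate the mTORC1 threshold from our own titration.

**Scope.** These expectations rest on replicated but qualitative blots, so we will confirm them across independent marrow preparations. We will make no claim about the first few hours. Should pACC rise in galactose, we will look for something limiting respiration, such as hypoxia, before using that condition.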